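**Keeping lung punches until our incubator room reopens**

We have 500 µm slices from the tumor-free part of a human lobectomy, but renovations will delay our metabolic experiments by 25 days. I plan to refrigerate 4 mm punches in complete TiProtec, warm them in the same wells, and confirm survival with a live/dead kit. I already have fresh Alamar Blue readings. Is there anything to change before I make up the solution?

**Best answer**

Yes, leave out the iron chelators, deferoxamine and LK 614. They protect many cell types from cold and make little difference to lung slice metabolism at two weeks. With your warming procedure, however, expect them to leave activity about twofold lower at three weeks and fivefold lower at four. Your kit would miss this, because cells can keep intact membranes while metabolizing very little.

Put each punch in 500 µL of chelator-free TiProtec with 1% penicillin/streptomycin at 4 °C, and leave the solution unchanged. On day 25, move the plate to 37 °C for three hours. Then incubate three punches with Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. The percentage retained is 100 × (stored signal − blank) / (fresh signal − blank).

The evidence is limited, so store a few punches from the same slices with chelators and assay them alongside. Even without chelators, you may lose nearly half the activity, so borrow an incubator within 14 days if you can.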